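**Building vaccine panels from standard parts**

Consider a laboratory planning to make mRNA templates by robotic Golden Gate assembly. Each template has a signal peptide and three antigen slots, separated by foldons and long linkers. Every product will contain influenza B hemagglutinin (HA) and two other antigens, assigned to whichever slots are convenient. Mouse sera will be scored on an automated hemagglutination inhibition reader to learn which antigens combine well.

Parts that are interchangeable as DNA need not be interchangeable as protein. In foldon-linked mRNA vaccines, an antigen upstream of B HA can weaken the mouse inhibition titer against B, and sometimes against the next HA as well. Flanking foldons and long linkers are no guarantee against it. A panel with arbitrary slot assignments thus confuses the choice of partners with their placement, and may discard a good combination.

The assembly rules should reserve the first slot for B HA and vary the partners behind it. The penalty is known for one Victoria strain and its mechanism is unresolved, but the precaution costs almost nothing at this stage. A partner that may need its own free N-terminus should be tried in both orders or encoded separately. A second B HA should head another chain. Order can be ignored when every antigen has its own mRNA and signal peptide.

Any rearrangement alters ends, junctions and neighbors, so a part's score should not be carried over between constructs. Fix B HA in slot one, and measure the response to every antigen in each assembled chain.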